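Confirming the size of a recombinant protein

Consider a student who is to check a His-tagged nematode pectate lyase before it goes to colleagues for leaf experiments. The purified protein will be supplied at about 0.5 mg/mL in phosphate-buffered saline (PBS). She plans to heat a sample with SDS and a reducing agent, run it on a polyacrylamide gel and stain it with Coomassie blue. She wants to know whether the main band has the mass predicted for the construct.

Whether a sample's buffer matters depends on what the protein is being asked to do. When a purified nematode pectate lyase must act on a *Nicotiana benthamiana* leaf, the buffer can decide the outcome. An enzyme that macerates within hours at pH 3.8 can leave hardly a mark in PBS. For such work, the protein is dialyzed into a phosphate-free buffer near its pH optimum and infiltrated beside that buffer alone.

The student, however, will deliberately unfold her sample. SDS coats the chain, which then migrates mainly according to its length, and the stain binds whether or not the protein was ever active. PBS is compatible with this procedure, so she follows the ordinary steps.

1. Calculate the expected mass, including the tag and excluding any signal peptide absent from the construct.
2. Mix 15 µL of protein with 5 µL of fourfold concentrated reducing SDS sample buffer.
3. Heat the mixture at 95 °C for five minutes, and spin it briefly.
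4. Load 5 to 10 µL, or roughly 2 to 4 µg of protein, on a 12% gel next to a molecular mass ladder.
5. Run the gel at about 150 V until the dye front approaches the bottom.
6. Stain with Coomassie blue, and destain until the background is clear.
7. Divide each band's migration distance by that of the dye front. Plot the logarithm of mass against this ratio for the ladder, and read the sample's apparent mass from the linear region.

Agreement within about ten percent is ordinarily satisfactory. Strong smaller bands may be fragments or contaminants, and an anti-His blot can show which bands carry the tag.

The gel answers a question about size, and no part of that answer requires catalysis. The student should therefore take her sample straight from the PBS stock and run it without a buffer exchange.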